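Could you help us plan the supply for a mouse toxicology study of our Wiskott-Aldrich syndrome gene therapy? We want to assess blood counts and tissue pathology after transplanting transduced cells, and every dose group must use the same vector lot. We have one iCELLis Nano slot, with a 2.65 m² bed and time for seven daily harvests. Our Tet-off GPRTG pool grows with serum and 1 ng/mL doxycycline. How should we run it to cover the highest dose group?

Your top dose depends on the whole week's output, so induce by perfusion alone. Keep the existing medium in the reactor, connect doxycycline-free feed, and run at about 0.16 mL/cm² per day, or roughly 4.2 L daily for your bed.

The tempting alternative is to drain and refill first. That is right for this pool in stacks, provided you do not rinse, but in a fixed bed the exchange itself washes the cells. It seems to buy early output at the expense of later harvests. Without it, you may be down about a third after three harvests yet finish about a quarter ahead after seven. Few runs underlie those figures, so do not promise animals against the extra quarter.

Titer each day's collection, multiply by its volume, and keep a running total. After pooling and purification, titer again and confirm that the lot covers all groups, release tests and retained samples.

I would choose the exchange if your slot allowed only about three harvests. Since you have seven, let perfusion dilute the drug.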